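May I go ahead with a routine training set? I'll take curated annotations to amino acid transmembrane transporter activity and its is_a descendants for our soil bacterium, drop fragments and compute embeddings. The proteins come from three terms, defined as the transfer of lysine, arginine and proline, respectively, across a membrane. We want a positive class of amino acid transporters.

Collecting through a hierarchy can spoil good annotations if a wrongly attached category brings members with it. That happens in GO's 2025-03-16 release, where an is_a link puts glutamate-gated ion channels (GO:0004970) under amino acid transporters (GO:0015171). They conduct inorganic ions, so that branch has to be pruned when it supplies proteins.

The error needs a contributing term whose definition falls outside the class. All three of yours describe an amino acid crossing a membrane, which is exactly what you want. There is nothing to prune, so collect the proteins and compute the embeddings as planned.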